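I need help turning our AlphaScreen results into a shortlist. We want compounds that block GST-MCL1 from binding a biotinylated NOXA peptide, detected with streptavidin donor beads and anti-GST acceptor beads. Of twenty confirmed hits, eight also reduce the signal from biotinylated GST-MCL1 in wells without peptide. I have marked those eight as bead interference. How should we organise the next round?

First, relabel those eight as unresolved. The protein bridging your control beads contains MCL1, so a true ligand might dim the signal by changing its shape or self-association, even without peptide.

Next, titrate all twenty against biotinylated GST alone, at the same concentration as the MCL1 control and with identical beads and buffer. Discard those active at doses comparable to the screen. Any that inhibit biotinylated GST-MCL1 but spare biotinylated GST are candidate MCL1 binders. Denaturation could look the same, so test all survivors by SPR on MCL1 without GST.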